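**Locate rare positive cells before claiming apical entry**

When you measure rare infection or delivery after apical exposure of a polarized epithelium, reporter-positive cells can lie on top of the monolayer. This happens in primary human tonsil cultures exposed apically to B cells carrying Epstein-Barr virus, even though cultures grown this way block dextran and show correct junctions. Flow cytometry, or counting the uppermost layer, would wrongly score these cells as part of the sheet.

These overlying positives are probably unpolarized, and may already have been on top before exposure. But position at harvest does not show where a cell was infected, because epithelia can expel infected cells while staying sealed. Airway cultures expel cells infected with rhinovirus or measles virus. Counting every positive can therefore overestimate entry into the sheet, while counting only those still within it can underestimate entry.

Stain nuclei and the junction protein ZO-1, and collect confocal stacks from the membrane to above the highest cell. Exclude any leftover donor B cells by CD45 staining. Define the monolayer with the reporter channel hidden, then inspect each positive in orthogonal XZ and YZ views. Call it integrated if it shares its neighbors' junctional belt, and overlying if it sits above that belt with monolayer cells beneath. Report integrated positives as a percentage of all integrated cells, and tally overlying and ambiguous cells separately.

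Before calling overlying positives artifacts, check unexposed inserts, image earlier time points and examine apical washes for shed positives. Similar numbers of overlying cells on exposed and unexposed inserts fit a pre-existing population but do not exclude rare expulsion. Positives that are on top from the start favor the artifact, unless cells are expelled before the reporter becomes visible. Positives that appear first within the sheet, and later above it or in the wash, favor true entry followed by expulsion.

Don't assume that the artifact carries over to cell lines, other tissues, other viruses or nonviral vehicles, or that expulsion carries over to Epstein-Barr virus. Image your own system first.

A bulk count still measures positives in the sheet when imaging places them there, as it does after basolateral exposure of these tonsil cultures, or when positives greatly outnumber all overlying cells. Flow cytometry is also right if position doesn't matter. Dextran exclusion and junction staining remain valid tests of whether the sheet is sealed.

If the rare positives are integrated, keep the bulk count, remembering that it misses cells already shed. If they lie on top, report them separately, and let the unexposed inserts, time course and washes guide whether you count them as apical entry.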